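Can ten runs agree and all be wrong? I've been reading about BAPS, a program that sorts individuals into genetic populations. Its ceiling on cluster number also limits how finely the search begins, so in large datasets every replicate can miss the same small populations. A much higher ceiling can recover them. Repetition evidently says nothing about a setting that all the repeats share.

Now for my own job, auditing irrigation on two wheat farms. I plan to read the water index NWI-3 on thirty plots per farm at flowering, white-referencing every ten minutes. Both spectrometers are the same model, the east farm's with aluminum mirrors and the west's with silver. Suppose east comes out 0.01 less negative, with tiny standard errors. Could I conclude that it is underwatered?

Each mean would rest on one setup, whose bias would recur in every reading and never enter the error bar. My plots are the replicate runs, and my optics are the ceiling. Overestimating the 970 to 880 nm reflectance ratio by just 2% would produce the whole apparent drought. Unlike BAPS, though, I have no score to say which answer is better, and the offset could run either way.

Different mirrors or gratings can offset this index despite white referencing, so that result alone couldn't separate farm from instrument. I'll read the same wet and dry plots simultaneously with both units and plot west minus east against each pair's mean. If there is no trend, I'll add the mean difference to east's values; otherwise I'll use Deming regression. After checking held-out plots, I'll interpret only a gap exceeding the combined sampling and calibration uncertainty.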